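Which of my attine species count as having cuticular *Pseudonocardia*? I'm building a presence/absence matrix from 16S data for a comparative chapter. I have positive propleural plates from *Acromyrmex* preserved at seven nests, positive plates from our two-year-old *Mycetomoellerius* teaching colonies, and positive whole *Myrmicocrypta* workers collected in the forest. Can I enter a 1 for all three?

Best answer: Only your *Acromyrmex* earns a 1, provided those nests were consistently positive. Give the others question marks, or you risk inflating the host range.

*Mycetomoellerius* can acquire cuticular *Pseudonocardia* indoors despite lacking it in nature. Long-term strain retention in *Acromyrmex* doesn't transfer to other genera. Your *Myrmicocrypta* signal could come from the gut, where nearly identical bacteria live in several lineages.

To resolve both, sequence plates apart from guts, using young and old workers preserved at several wild nests. Consistently positive plates earn a 1, and adequately sampled negative plates earn a 0.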